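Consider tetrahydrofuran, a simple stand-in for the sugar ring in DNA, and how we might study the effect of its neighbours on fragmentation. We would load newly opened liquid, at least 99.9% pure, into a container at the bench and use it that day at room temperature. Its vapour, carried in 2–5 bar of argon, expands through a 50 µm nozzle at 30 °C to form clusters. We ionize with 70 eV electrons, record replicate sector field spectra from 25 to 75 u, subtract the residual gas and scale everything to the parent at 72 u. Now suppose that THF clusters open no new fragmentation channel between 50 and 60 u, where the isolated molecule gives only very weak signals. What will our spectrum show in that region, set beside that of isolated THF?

We will see much the same thing in both spectra: a nearly empty stretch from 50 to 60 u, carrying only the very weak signals of the isolated molecule, with no substantial new peak. Their heights need not match exactly, because neighbours can carry away energy and alter the share of ions that ends up as the 72 u parent to which we scale.

The reason is that an ion in this window must come either from THF breaking apart or from something else in the beam. Isolated THF puts most of its signal at 41–43 u and 71–72 u, and we have supposed that clustering adds no new route into the gap. Intact THF clusters, protonated THF and fragments still attached to a whole molecule all lie above it. Argon appears at 40 u and its dimer at 80 u, while our subtraction removes the steady background of the instrument.

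We might wonder about water, since THF absorbs moisture when handled in air and the protonated water trimer falls at 55 u. To make that ion in quantity, however, we would need at least three water molecules in the same cluster. Newly opened liquid used the same day should contain roughly a few hundredths of a percent of water by mass, or of the order of one molecule per thousand of THF, so such clusters will be extremely rare. THF also binds a proton much more strongly than a water molecule does, and would tend to keep the charge. Peroxides need longer exposure to build up appreciably, and any stabilizer is too dilute and involatile to contribute.

Set side by side, the two traces will therefore both stay close to the baseline between 50 and 60 u.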